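A hasty immunologist, seeing less CD16a receptor on immune cells inside a tumour, would declare that the drug meant to stop its shedding had failed. Yet the same drug preserves it on natural killer cells in blood. Probably the tumour alters how much receptor is made and pulled inside. When several processes set a level, its movement cannot identify which one changed.

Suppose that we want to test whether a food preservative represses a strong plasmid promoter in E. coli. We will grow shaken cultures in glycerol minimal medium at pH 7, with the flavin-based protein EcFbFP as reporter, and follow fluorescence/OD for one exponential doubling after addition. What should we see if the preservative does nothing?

Again we are assigning a level to one process, when removal can move it just as well. Fluorescence stands in for surface receptor, the promoter for shedding, and degradation for the overlooked route out. You might predict a flat line, but expect a falling one. It is a known property of EcFbFP and PpFbFP that, strongly expressed in minimal medium and especially in glycerol, they can fade under a steady promoter. Breakdown is partly to blame, and flavin supply may lag too. An inert preservative could look like a repressor.

Build the assay with iLOV, and benchmark it aerobically against YFP or GFP, matching promoter, vector, host and medium. Run both with and without preservative, subtract background from nonexpressing cells, and consider repression only when both reporters fall relative to their untreated controls.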